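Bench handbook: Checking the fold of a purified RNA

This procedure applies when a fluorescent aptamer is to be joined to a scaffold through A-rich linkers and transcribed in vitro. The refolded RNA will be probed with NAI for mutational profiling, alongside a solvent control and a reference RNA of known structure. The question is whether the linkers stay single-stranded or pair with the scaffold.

1. Retain positions with good coverage, such as 1,000 reads or more, so that sampling noise doesn't dominate.

2. Plot each base's cumulative mutation rates for probed and control RNA before normalizing. Reading the linkers directly from the final profile assumes that adenine responds well. It usually does, but in Arabidopsis seedling mRNA read with TGIRT-III, NAI raises its rate least. That evidence is limited and doesn't establish what purified RNA will do. If adenine keeps pace, interpret the profile normally.

3. If it trails, compare bases in the reference RNA's exposed, unpaired positions. Weak adenines there point to the assay. Normal ones suggest that quiet adenines in your construct really are paired or protected, so rescaling could hide the answer.

4. After finding a lag, compare linkers and scaffold again using only C, G and U, because a linker's average mostly reflects its adenines.

5. Redesign a quiet linker only if its other bases are also quiet or the reference's unpaired adenines respond. Otherwise, record its pairing as undetermined.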